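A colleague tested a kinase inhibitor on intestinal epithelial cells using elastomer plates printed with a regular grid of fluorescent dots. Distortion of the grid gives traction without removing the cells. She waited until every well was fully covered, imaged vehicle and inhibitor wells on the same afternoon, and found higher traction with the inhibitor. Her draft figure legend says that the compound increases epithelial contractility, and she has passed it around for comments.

Repeat the comparison with both treatments at about 80% coverage and at full closure, all on one plate. Untreated epithelia can lose almost two thirds of their traction on closing. Inhibited cells that merely hold an intermediate level would give her result, yet appear weakened in open sheets. Reading force from a printed grid does not change this.

She should stagger seeding densities to keep culture time and dosing equal, and use two or three wells per condition in at least three independent runs. Almost closed fields must stay separate from closed ones. After averaging root mean square traction under cells by well and then by run, she should take ln(inhibitor / vehicle) at each coverage and put a confidence interval on the difference.

Plotting absolute values will show which group shifts. If vehicle falls while inhibitor stays level, with tight intervals and signal above noise, the legend should say that treated cells lack the drop at confluence. How common this is remains unknown. For now, she can claim only higher traction in closed monolayers.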